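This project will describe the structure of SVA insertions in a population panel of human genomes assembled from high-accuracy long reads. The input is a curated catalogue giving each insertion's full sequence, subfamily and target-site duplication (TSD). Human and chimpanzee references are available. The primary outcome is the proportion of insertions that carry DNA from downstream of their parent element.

SVA 3′ transductions may span only about 9 bp, often the parent's TSD alone, and longer ones may recur in reference siblings. Length floors and unique-mapping rules therefore undercount, and we will apply neither.

A short segment will count when whole-insertion alignment places it immediately beyond a candidate parent's tail, beginning at that parent's TSD. For multiply mapping segments, we will seek the origin after eliminating hits trailed by poly(A) or bracketed with an SVA by one TSD pair. Because specificity is unestablished, unrelated SVA flanks will serve as controls, and proportions will be given including and excluding short calls.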